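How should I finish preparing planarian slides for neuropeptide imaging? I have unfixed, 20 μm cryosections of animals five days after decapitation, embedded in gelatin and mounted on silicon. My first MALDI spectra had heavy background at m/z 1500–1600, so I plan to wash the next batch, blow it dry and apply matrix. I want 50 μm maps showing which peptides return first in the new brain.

An ion map can only preserve the anatomy that survives preparation, and washed planarian sections can crack under nitrogen or in a desiccator. The likely cause is capillary pressure, about 2γ/r for surface tension γ and pore radius r. Slower evaporation leaves that stress in place, whereas critical point drying removes the liquid surface responsible.

Wash for 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. **Move the section, still wet, into about 10 ml of isopropanol in the dryer.** Fill with bone-dry liquid CO₂ slowly for 90 s, then normally for 30 s. Purge for 4 min, or longer if solvent remains. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi while warm, and vent.

Sublime α-cyano-4-hydroxycinnamic acid to 0.2 mg/cm², then humidify over 1 ml of 5% acetic acid for 225 s at 85 °C.

The evidence is qualitative and tissue loss remains possible, so photograph the new head before washing and after drying, and check that known peptides follow the ganglia.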